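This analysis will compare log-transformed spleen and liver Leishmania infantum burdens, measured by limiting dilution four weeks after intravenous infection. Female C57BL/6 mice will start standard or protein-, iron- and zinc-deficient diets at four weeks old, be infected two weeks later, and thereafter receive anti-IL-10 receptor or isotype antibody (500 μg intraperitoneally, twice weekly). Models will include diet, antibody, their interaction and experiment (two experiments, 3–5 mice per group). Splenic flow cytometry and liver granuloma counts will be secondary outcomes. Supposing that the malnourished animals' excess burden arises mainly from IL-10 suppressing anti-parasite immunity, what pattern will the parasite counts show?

Limiting dilution was worked out on tissues from normally fed animals, so it is worth asking what it assumes about yours. It needs viable amastigotes to be released from the tissue and to grow as promastigotes with similar efficiency across groups. Your deficient mice supply nutrient-poor tissue, but the parasites grow out in rich medium, and the endpoint wells contain very little host material. Diet would have to change outgrowth severalfold to distort the comparison, which is unlikely.

The method also assumes that the sampled tissue is scaled sensibly to the organ. Malnutrition shrinks the spleen and liver, while IL-10 receptor blockade can enlarge them, so counts per milligram can shift without any change in total parasites. That could amount to roughly twofold, which matters for a small diet effect, but weighing the organs and calculating whole-organ burdens deals with it. The fixed antibody dose gives smaller mice more per gram, but 500 μg twice weekly should be near saturation in both groups.

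Finally, IL-10 restrains parasite killing in well-fed mice too, so expect their burdens to fall as well. If both treated groups reached the detection limit, their convergence would be uninformative. Four weeks after intravenous infection, liver burdens are ordinarily several logs above that limit, so this is unlikely there, although the lower splenic counts will have less room.

Under your supposition, isotype-treated malnourished mice will have the highest burdens, and blockade will reduce them by more, on the log scale, than it reduces those of well-fed mice. The diet gap will therefore narrow substantially or close in each organ that showed an excess, with both treated groups probably falling below the well-fed isotype group. The signature is the diet-by-antibody interaction, which will be negative with standard diet and isotype as references. Equal log reductions that leave the gap intact would instead suggest that IL-10 limits clearance on both diets without explaining the excess.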